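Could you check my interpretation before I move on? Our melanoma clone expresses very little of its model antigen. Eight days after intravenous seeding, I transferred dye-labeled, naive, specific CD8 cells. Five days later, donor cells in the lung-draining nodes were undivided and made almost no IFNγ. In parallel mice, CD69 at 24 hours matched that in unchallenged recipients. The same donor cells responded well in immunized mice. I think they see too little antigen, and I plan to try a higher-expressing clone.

Small, established melanoma nodules can activate CD8 cells in tumor-free nodes while generating few IFNγ producers, even without progressive growth. Low IFNγ is therefore misleading when CD69 rises and cells divide. Your cells did neither, so insufficient antigen presentation is the right reading.

Go ahead with the higher-expressing clone and the same readouts. Keep your day 8 transfer, since strong responses just after seeding probably reflect the injection. Laboratories differ on whether established tumors generate effectors, so check CD69 and IFNγ together again with the new clone.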